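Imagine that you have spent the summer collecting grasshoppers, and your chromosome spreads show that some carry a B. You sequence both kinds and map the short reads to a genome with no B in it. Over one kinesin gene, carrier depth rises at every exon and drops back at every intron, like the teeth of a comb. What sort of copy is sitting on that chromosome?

You cannot tell yet. A retrocopy makes that comb, but so does a complete gene whose introns have changed too much for short reads to align. So get long reads and align them twice. With a genomic aligner, extra carrier coverage continuing through variant-rich introns indicates a complete copy. That pass can miss retrocopies, so give the candidate reads, clipped and unmapped ones included, to a splice-aware aligner and look for exons joined directly. We have only fish examples of these mistakes, so check your answer in several grasshoppers.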